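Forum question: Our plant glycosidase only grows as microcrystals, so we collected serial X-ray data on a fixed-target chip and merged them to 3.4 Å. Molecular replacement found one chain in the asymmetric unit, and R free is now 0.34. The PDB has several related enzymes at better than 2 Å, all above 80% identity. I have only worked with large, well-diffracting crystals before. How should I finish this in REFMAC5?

Best answer: A quick job with your usual script will probably leave R free higher than necessary, especially if it adds riding hydrogens. They cost no parameters, yet at resolutions worse than 3 Å they usually raise R free by about half a percentage point. Set MAKE HYDROGEN NO throughout. Also keep automatic X-ray weighting, because a small fixed weight usually does worse.

1. Choose high-resolution homologues with at least 75% coverage and identity, preferably above 85% identity. Rank them by global plus local r.m.s.d. to your model, lowest first, and generate restraints with ProSMART.
2. Run 40 cycles with those restraints and no jelly-body restraints. Use EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
3. Refine the output for 20 cycles with the external restraints removed and jelly-body restraints at sigma 0.01. Keep the runs separate so that the model first moves towards the homologue and then relaxes into your data.
4. Repeat with the closest one, two and three homologues, the most different one, two and three, and all together. Also try backbone hydrogen-bond restraints and jelly-body restraints alone.
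5. Keep the run with the lowest Q = R free + c × (best MolProbity percentile − this run's percentile). Here c is the range of R free divided by the range of percentiles, or zero if the percentiles are identical.

Expect R free to fall by roughly 2–3 points, though picking among many runs makes the winner slightly optimistic. Check that Ramachandran statistics improve and inspect difference maps. If refinement stalls, repeat molecular replacement with other conformations.

The hydrogen advice rests on single-chain structures in REFMAC5 5.8.0107, concerns R free rather than clashscore, and has no established cause. You can check it on your serial data with two runs differing only in that keyword.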